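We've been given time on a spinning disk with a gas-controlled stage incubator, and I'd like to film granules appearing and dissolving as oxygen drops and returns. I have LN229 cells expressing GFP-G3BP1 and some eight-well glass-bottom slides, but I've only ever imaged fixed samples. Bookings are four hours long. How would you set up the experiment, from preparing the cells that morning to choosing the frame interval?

I'd aim for 30 minutes of setup, 15 of baseline, two hours of hypoxia and one of reoxygenation. First run a fixed time course, because hypoxia alone may not produce granules that quickly. Sodium pyruvate can prevent them in glioblastoma cells, so check whether it does in LN229 by including pyruvate-free medium with and without 1 mM added back. If neither gives granules, use low glucose with a matched normoxic run, or induce beforehand and film only recovery, transferring the slide sealed.

- Seed the day before if possible, at about 20,000 cells per well, for 50 to 70% confluence. For morning seeding, use fibronectin and allow at least four hours.
- About an hour before hypoxia, rinse and change to 200 µL of high-glucose DMEM without phenol red or pyruvate, keeping your usual glutamine and serum. Shallow medium equilibrates faster. Fill spare wells with PBS, and have the stage and objective warmed to 37°C an hour ahead.
- Use humidified gas with 5% CO2 throughout, dropping to 0.1 to 0.5% oxygen if the controller allows. Medium lags well behind the sensor, so use a loose or gas-permeable lid and keep the incubator closed.
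- Choose a 60x oil objective with hardware autofocus. Start with low 488 nm power, 100 to 200 ms exposures and five to seven planes 1 µm apart. Use the dimmest light that shows the cytoplasm clearly, leaving headroom for bright granules.
- Mark six to ten fields of dim to moderate expressers, since excess G3BP1 forms granules spontaneously. Keep to neighbouring wells so the oil follows the objective.
- Image every two minutes during baseline and hypoxia, then every minute on reoxygenation, when granules may vanish quickly. Tracking fusion needs a single field every five to ten seconds.

All wells share the gas, so spend your first booking running the same schedule in air to check that neither light nor the medium change induces granules. Finish by adding 0.5 mM arsenite to one well, which should give granules within about 30 minutes and lets you refine the exposure. In hypoxic runs, note the frame of each gas switch and check a previously unimaged field before reoxygenating.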